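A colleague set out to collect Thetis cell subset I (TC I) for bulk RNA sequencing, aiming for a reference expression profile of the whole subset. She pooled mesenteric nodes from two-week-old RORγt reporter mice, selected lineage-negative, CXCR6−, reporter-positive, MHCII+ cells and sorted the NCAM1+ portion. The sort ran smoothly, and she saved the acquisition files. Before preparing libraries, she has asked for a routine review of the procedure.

The tube probably holds TC I, but it represents only the part of the subset with detectable reporter. TC I make less RORγt than any other Thetis cells, and at this age and site a reporter requirement sends nearly half of them to waste. Because the loss depends on expression of a transcription factor, the remainder cannot be assumed to represent the whole. A purity check would not reveal the omission.

She should repeat the sort with this hierarchy.

1. Begin with viable CD45+ singlets.
2. Dump events positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, plus those bright for Siglec-F.
3. Discard CXCR6+ events to keep lymphoid tissue inducer cells out.
4. Take the MHCII-high population with no condition on RORγt. This is the change that matters most. Back-gating her reporter-positive TC I will show where the MHCII boundary belongs.
5. Set the NCAM1 boundary against a fluorescence-minus-one control and collect everything above it. This leaves conventional dendritic cells behind.

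Before collecting, she should view the reporter inside the sort gate, with a reporter-free mouse defining background. Half or slightly more should be positive. If almost all are, an old RORγt gate probably survives somewhere in the template.

Switching to RORγt-Cre fate mapping would not help much, since most reporter-negative TC I stay unlabelled. Antibody staining is also unlikely to rescue cells with so little protein.

She should record both reporter fractions and, if numbers allow, sequence an aliquot of each separately. AIRE expression would support the identity of the negative fraction, although TC III express it too, so the full profile is the stronger check. Her existing sample remains usable under the label RORγt+ TC I.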